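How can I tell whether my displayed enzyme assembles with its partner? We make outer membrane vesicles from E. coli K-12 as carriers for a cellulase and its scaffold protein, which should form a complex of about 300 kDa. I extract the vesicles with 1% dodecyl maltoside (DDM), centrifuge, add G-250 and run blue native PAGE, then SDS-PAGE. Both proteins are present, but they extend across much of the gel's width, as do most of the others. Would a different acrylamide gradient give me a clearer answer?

Before changing the gel, try washing the extract on a 100 kDa centrifugal filter. When nearly everything streaks, the sample is a likely culprit. DDM dissolves vesicle lipids along with the proteins, and that lipid is suspected of disturbing native migration. It won't pellet in your clearing spin and will probably accompany the proteins through a desalting column. Your complex could be fully assembled without giving recognisable aligned spots.

Work cold, and put aside some untreated extract. Mix 100 µl of the rest with 900 µl of native sample buffer containing 0.5% DDM. Bring it back to 100 µl in a regenerated cellulose concentrator at around 3,000 × g, stopping often to mix gently. You can adjust the dilution and speed, but don't substitute a 30 kDa filter, because it will concentrate the roughly 70 kDa DDM micelles. A second round using 0.1% DDM is optional.

Assay the protein again, then add G-250 at the last moment, aiming for a quarter of the detergent concentration. A 20 µl sample at nominally 0.5% DDM takes 0.5 µl of 5% stock.

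The first time, run equal protein from the untreated, once-washed and twice-washed samples. The method rests on visual gel comparisons in a single Bacteroidetes species, without measurement of lipid removal, so you need to confirm that it helps in E. coli. Use the fewest washes that give compact spots, and see whether the cellulase and scaffold lie on one vertical line. Test the flow-through for both, and be wary of smaller assemblies appearing only after washing. Don't expect exactly 300 kDa, since membrane proteins run differently from soluble markers.

If the streaks remain or the complex is faint, separate the extract on a glycerol gradient with detergent throughout. Collect 0.5 ml fractions and run those containing the most cellulase.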